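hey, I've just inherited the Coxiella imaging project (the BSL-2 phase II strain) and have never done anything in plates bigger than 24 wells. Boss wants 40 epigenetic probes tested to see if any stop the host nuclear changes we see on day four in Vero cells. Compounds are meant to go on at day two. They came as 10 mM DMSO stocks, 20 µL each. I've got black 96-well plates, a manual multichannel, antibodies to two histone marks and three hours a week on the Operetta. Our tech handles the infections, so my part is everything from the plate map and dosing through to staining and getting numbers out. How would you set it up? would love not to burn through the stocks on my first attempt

I'd do one practice plate without the probes, then screen at 10 and 1 µM in duplicate. That takes just 1 µL of each stock.

1. For the pilot, try 1,000, 2,000 and 4,000 cells per well, mock and infected, with two antibody dilutions. Choose conditions that give separable nuclei and the clearest day-four difference, ideally with a Z-prime above 0.4.

2. Use the inner 60 wells at 100 µL, with PBS around the edge. Each plate holds 40 compounds, ten infected DMSO controls, eight mock DMSO controls and two secondary-only wells. Scatter the controls and change positions between duplicates. That's four plates.

3. On day two, spin down the stocks and mix 1 µL into 199 µL medium to make 50 µM. Dilute 20 µL of that into 180 µL medium containing 0.5% DMSO to make 5 µM. Add 25 µL per well, giving 0.1% DMSO at both doses, and match that in controls. Make these dilutions fresh. Leave the existing medium on, since replacing it can by itself weaken histone hypermethylation in Chlamydia infection. That may not hold for Coxiella, but comparing a few untouched and DMSO-dosed infected wells in the pilot will show whether dosing preserves your signal.

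4. On day four, fix in 4% formaldehyde for 20 minutes, or per your lab's validated inactivation procedure. Permeabilize in 0.2% Triton for 10 minutes, block in 3% BSA, and add 40 µL of primaries overnight at 4 °C. Follow with secondaries and DAPI for an hour, washing three times after each antibody step without letting wells dry. Same-species primaries need separate plates or direct conjugates.

5. Image about nine fields per well at 20x with fixed exposures. Budget 30 to 45 minutes per plate, and time the pilot to check. Sealed plates keep for a week in PBS, cold and dark.

6. In Harmony or CellProfiler, export nuclear count, area, texture and mark intensities, then compare well medians with same-plate controls.

Include a Coxiella stain if you can, since a compound that reduces infection can look like a rescue. Flag wells losing over 30% of their cells, then retest hits as a dose series on both mock and infected cultures.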